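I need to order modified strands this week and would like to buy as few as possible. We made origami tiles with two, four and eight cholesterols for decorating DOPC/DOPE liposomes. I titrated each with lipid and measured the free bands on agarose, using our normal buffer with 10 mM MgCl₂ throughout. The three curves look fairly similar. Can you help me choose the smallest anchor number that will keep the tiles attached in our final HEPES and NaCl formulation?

Choosing two anchors from these curves could leave you with tiles that fall off in your formulation. Magnesium can hold DNA on these lipids regardless of cholesterol, hiding differences between designs.

Before ordering, repeat the titrations with no magnesium in the tiles, liposomes, gel or tank. Extra NaCl in the incubation is no substitute, as it escapes from the wells while magnesium enters.

Wash all three designs and a cholesterol-free tile five times on 100 kDa filters into 50 mM HEPES, 500 mM NaCl, pH 7.6, and prepare matching liposomes. Incubate about 3 nM tile with 0–500 µM lipid for an hour. Separate on 1.5% agarose in plain 0.5× TAE, cooled in ice water, at 65 V for 90 minutes. Compute binding as one minus the ratio of free-band intensity with lipid to that without.

This has not worked uniformly across labs, so verify folding by microscopy and confirm that the bare tile is unshifted at 500 µM. Then choose the fewest anchors that give adequate binding, and retest at your formulation's salt concentration.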